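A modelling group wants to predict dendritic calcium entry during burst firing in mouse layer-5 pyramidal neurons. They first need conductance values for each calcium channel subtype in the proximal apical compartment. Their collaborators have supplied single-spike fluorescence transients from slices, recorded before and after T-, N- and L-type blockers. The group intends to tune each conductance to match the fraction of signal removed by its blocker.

Each subtype admits a charge Qᵢ = gᵢHᵢ(V), where gᵢ is its maximal conductance and Hᵢ integrates open probability times driving force over the local spike V. A linear indicator reports S = kΣQᵢ. Fully blocking subtype j, and thereby changing the spike to W, gives:

S(control) − S(drug) = kgⱼHⱼ(V) + kΣ(i≠j) gᵢ[Hᵢ(V) − Hᵢ(W)].

The proposed fit credits the entire difference to gⱼ, which is justified only if the last sum is negligible. Here, ML218 plus NNC 55-0396 lowers the spike, so losing a third of the signal does not establish a large T-type conductance. N-type block withdraws BK potassium current, prolongs the spike and raises calcium, implying an impossible negative conductance. Burst predictions would inherit both errors. The procedure follows from this.

1. Above all, measure V and W at the calcium site with matched drug delivery. Load JPW1114 for 30 minutes, repatch dye-free, sample at 20 kHz, correct bleaching, and average roughly four trials in each of 8–10 cells. Uncalibrated traces suffice.
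2. Obtain the current's timing by recording 2 mM Cal-520FF at 20 kHz and differentiating a product-of-sigmoids fit to ΔF/F.
3. Compare spike heights, then evaluate peak-aligned W − V against prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms. Broadening in the earliest interval, ahead of peak current, points to tight BK coupling.
4. For early broadening or increased calcium, remove BK beforehand with 1 μM iberiotoxin and compute 1 − S(both)/S(iberiotoxin). A sign reversal relative to the blocker alone supports coupling, while a similar reduction suggests little distortion. Fit this fraction using the broadened waveform.
5. For a smaller spike, leave gⱼ unresolved and test a chemically unrelated blocker.

Use plain reductions as shares only where block is selective and W matches V. Without voltage data, they remain drug-sensitive fractions that cannot rank conductances. These effects rest on limited evidence and differ among labs, so verify them in the cells and compartment being modelled.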